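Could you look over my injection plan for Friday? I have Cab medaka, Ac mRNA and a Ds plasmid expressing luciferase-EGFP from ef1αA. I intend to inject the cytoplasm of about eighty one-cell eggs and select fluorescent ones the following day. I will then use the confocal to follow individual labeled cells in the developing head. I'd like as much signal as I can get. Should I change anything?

The signal in your images will come from reporter made inside the embryo's own cells, and cytoplasmic injection gives the stronger expression there. Your plan is right.

The choice of site changes when the product is a lysate of entire eggs. In one-day Cab medaka, the ef1αA plasmid with Ac mRNA gives about 3.5 times as much luciferase activity per unit of protein after yolk injection. However, the fluorescence then lies mainly in the yolk, which would not help you follow a cell in the head. Yolk injection also costs some survivors.

Prepare a mixture containing 10 ng/µL plasmid and 100 ng/µL Ac mRNA, and deliver it into the cytoplasm before the first cleavage. Incubate at 28°C, and expect about four eggs in five to be alive the next day. Keep some uninjected siblings so that you can recognize autofluorescence at your microscope settings. When screening, look at where the signal lies, and mount the normally formed embryos with bright, distinguishable cells in the head.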